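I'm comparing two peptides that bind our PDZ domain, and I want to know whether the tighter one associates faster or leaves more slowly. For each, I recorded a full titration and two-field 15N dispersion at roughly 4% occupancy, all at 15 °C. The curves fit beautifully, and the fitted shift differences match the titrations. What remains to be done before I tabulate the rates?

First, look for pocket peaks that remain weak near saturation, beyond residual free-bound broadening. They suggest interconverting bound poses with a high R2. Equal-R2 fitting then underestimates occupancy, and matching shifts won't warn you. Kd could be an order of magnitude too large, though how often is unknown.

Next, lock each occupancy to pB = [S − √(S² − 4PL)]/(2P), where S sums total sites P, total peptide L and the titration Kd. Refit with an independent bound R2.

Finally, calculate koff = (1 − pB)kex and kon = koff/Kd. Tabulate both treatments, and trust only those differences between peptides that survive both.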